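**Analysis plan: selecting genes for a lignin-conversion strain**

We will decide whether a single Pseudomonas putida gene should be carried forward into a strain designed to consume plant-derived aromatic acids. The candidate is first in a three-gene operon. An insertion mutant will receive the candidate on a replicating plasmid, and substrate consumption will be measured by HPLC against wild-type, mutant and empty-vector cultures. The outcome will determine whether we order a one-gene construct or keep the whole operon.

Restored consumption will not, by itself, justify the one-gene construct. If the insertion silences the later genes, the plasmid could bring back one of their proteins, and we might discard a needed component. Such a return is established for Cel48F with one cipC insertion and one plasmid in Clostridium cellulolyticum. That case gives no frequency for other bacteria, so we will test our strain.

**Primary check.** We will immunoblot both downstream proteins in all four strains, using the cultures sampled for HPLC. Loads will be equal, supernatant will be included for any secreted product, and a wild-type dilution series will establish sensitivity. The complemented culture matters most. The empty-vector strain cannot separate the contributions of proteins it lacks together, and clone agreement will carry no weight here because, in practice, every independent transformant can show the effect.

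**Choice of measurement.** Sequencing and RNA assays will not replace the blots. The proposed causes, both untested, are recombination that restarts the operon and stabilisation of trace downstream protein by the supplied one. The second could escape both assays. Our blots will detect a return without explaining it.

**Interpretation.** We will credit the candidate if the mutant has normal downstream RNA and protein and is rescued, or if consumption recovers while sensitive blots show both proteins staying absent. If either returns, we will classify the rescue as confounded.

**Follow-up.** For a confounded rescue, we will test an equally polar allele retaining the candidate's function, if available. This has been done in practice, without comparison against other approaches. Normal consumption would support a role for the candidate. Otherwise, we will try deleting both downstream genes and complementing again. Rescue would show that the candidate works without them, while failure would leave a joint requirement open.

**Decision.** We will order the single gene if consumption recovers with both downstream proteins absent. In all other cases, we will keep the operon.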